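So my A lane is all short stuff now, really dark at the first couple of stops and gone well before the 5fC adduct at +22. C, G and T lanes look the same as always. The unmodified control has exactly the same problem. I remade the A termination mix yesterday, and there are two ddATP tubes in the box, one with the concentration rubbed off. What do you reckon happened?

Most likely you used the more concentrated ddATP stock, and the new A mix has far too much ddATP relative to dATP. Nearly every chain then terminates at the first few opportunities. Leaving out or underdosing the dATP would look the same. Since the control is affected and the other lanes are fine, the adduct and shared reagents are in the clear.

Set the unlabelled tube aside and remake the mix from stocks of known concentration, checking the dilution arithmetic and whether your recipe assumes a working dilution. If you used the labelled tube yesterday, it may be the concentrated stock and the rubbed one your usual dilution.

Test on the unmodified control, running yesterday's mix, the fresh mix, and versions with threefold and tenfold less ddATP, keeping the dNTPs constant. Include some of the old working mix if any is left. If the fresh mix works, it was a preparation error. If only the dilutions work, your stock is stronger than the recipe assumes. If everything stays short, use a new dATP aliquot.

Pick the ratio that gives even bands past +22 with some full-length product left, then freeze it in small aliquots with tape over the labels.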